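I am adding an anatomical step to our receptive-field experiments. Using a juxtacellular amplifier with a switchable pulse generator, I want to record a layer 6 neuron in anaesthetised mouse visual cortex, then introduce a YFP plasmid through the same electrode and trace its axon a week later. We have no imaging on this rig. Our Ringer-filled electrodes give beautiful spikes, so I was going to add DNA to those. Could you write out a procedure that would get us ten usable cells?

The usual approach is to keep the extracellular recording solution and add DNA, but sodium-rich fills can give excellent recordings and no labelled neurons. Pulses open the membrane to the pipette contents, and sodium may then harm the cell, although that mechanism is unproven. Changing the fill matters more than anything else below.

1. Prepare an internal solution of 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP (pH 7.3, 290 mOsm). Add plasmid to 50–300 ng/µl and fluorescent dye to show blockages, then filter.
2. Lower a 4–12 MΩ electrode under about 150 mbar, reducing this to 15 mbar at your search depth.
3. Move forward 2 µm each second. Stop when successive readings climb to 8–10% over baseline.
4. Let off the pressure, without sucking. A further rise suggests good contact, whereas a sharp fall means you should clear the tip and search again.
5. Record for 1–2 minutes. Probe quiet cells with single 10–200 nA pulses lasting 2–5 ms, and leave any that never fire. Map the receptive fields of the rest.
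6. Electroporate at about −12 V, using 0.5–2 ms pulses at 50 Hz for about a second.
7. Log each position and depth, keep sites at least 200 µm apart, and perfuse 4–7 days later.

To estimate mice, divide the cells required by the product of penetrations per mouse, yield per penetration and usable fraction. With eight penetrations, an assumed yield of 0.16 and a usable fraction of 0.7, ten cells need about twelve mice, plus pilots.

The case for this fill has little independent confirmation, so section two or three brains first and update your estimates. If good contacts produce nothing, recheck the solution and DNA. If you see clusters, turn down the voltage.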